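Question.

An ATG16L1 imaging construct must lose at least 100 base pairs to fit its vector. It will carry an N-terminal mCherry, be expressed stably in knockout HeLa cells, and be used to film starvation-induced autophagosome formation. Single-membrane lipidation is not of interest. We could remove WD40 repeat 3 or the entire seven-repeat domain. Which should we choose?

Model answer. The first option saves sequence but leaves an unfinished structure attached to the working part. Such remnants can be more disruptive than an outright absence. When receptors are displayed on yeast, for instance, a few surplus hydrophobic residues can greatly reduce surface levels, probably by causing aggregation. The six remaining repeats could similarly burden ATG16L1, though the mechanism is unsettled, leaving fluorescent cells with little to film.

Choose the whole-domain deletion. Removing one repeat can essentially abolish canonical LC3 lipidation and prevent FIP200 binding even with its site present. Removing all seven permits lipidation, but starvation may take about six hours to raise LC3-II instead of one, and basal turnover can fall to knockout levels.

Other laboratories see little defect, so validate the line before filming. Compare it with parental and knockout cells at 0, 1, 3, 6 and 12 hours, with and without bafilomycin, and measure untreated protein turnover separately. Set the imaging window from that time course.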